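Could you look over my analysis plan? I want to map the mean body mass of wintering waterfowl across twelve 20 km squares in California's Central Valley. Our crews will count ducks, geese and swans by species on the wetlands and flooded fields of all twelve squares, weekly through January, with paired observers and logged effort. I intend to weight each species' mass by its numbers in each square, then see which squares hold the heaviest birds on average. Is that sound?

Across midwinter bird communities, local abundance is on average nearly unrelated to body mass. That may be why equal species weights usually beat rough abundance estimates when range maps must stand in for surveys. You, however, will have detailed counts in every square you map, so that difficulty doesn't arise.

Correct the counts for effort and detection, average them across weeks without rounding, and calculate Σ(count × mass) / Σ(count) for each square. This directly estimates the mass of the average bird. Go ahead with your count weights.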